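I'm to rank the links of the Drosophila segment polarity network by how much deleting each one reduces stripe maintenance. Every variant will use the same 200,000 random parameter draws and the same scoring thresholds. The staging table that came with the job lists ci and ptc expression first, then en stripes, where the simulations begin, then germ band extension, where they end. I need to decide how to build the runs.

One variant might ordinarily get luckier draws than another, but sharing the draws takes care of that. The staging table raises a different matter, which is that some components have a history before my time zero. Leave that history out, and the model spends its opening moments manufacturing things the real system already has. Where feedback locks decisions in, a brief shortage can leave a permanent mistake.

If I seeded only the stripes, WG could reach neighboring cells and activate en before there was enough CN to repress it. Sets able to maintain the pattern would be scored as failures. I also suspect that the loss would differ among variants. Deleting a link that speeds en activation might look harmless simply because it eases an artificial race.

Starting ci, ptc and their proteins from nothing can depress success about sixfold, though I can't assume that factor for every variant. I'll therefore solve for the background separately for each parameter set in each variant. That means taking one cell without EN or HH and finding where the derivatives of ci, CI, CN, ptc and PTC all vanish. An integration endpoint could be anywhere on an oscillation, so I'll use a root finder, with several guesses to check uniqueness. Those levels go everywhere outside the en stripe, including the wg cells, and stay at zero within it. I'll then seed the wg and en stripes at 1 and rank the links from these runs, listing the zero-start fractions alongside.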